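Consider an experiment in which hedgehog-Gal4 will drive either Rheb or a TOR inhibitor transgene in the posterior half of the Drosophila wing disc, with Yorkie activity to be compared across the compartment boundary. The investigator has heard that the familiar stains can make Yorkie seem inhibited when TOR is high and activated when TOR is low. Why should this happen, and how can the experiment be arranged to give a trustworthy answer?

The familiar stains measure events before or after transcription, and changing TOR can separate those events from Yorkie's output.

Abnormally high TOR lowers DIAP1 protein and bantam activity, although Yorkie reporters show no detectable change and Yorkie remains bound at bantam. The likely explanation is that TOR bypasses Yorkie and lowers DIAP1 after transcription. This is an inference, because the protein and reporter patterns come from different drivers or mutant setups. Differences in strength or timing could contribute, as could long-lived lacZ hiding a modest decline.

Low TOR in the pouch makes Yorkie more nuclear and less phosphorylated at S168, but its targets fall, and strong inhibition costs it about half its binding at the diap1 enhancer. The cause is unsettled. An unidentified factor may keep Yorkie and its partner Scalloped away from target genes together, or the two may be blocked separately.

The procedure is the same whichever explanation is right.

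1. Choose several transcriptional reporters, such as fj-lacZ and 2B2C-lacZ. Used alone, ex-lacZ is unsafe, as it can miss TOR inhibition at 25°C that it detects when the inhibition is stronger at 29°C.
2. Express each TOR transgene and, in parallel, Yorkie RNAi, using the same driver and temperature and including a driver-only control.
3. Image DIAP1 or bantam activity together with a reporter, comparing posterior with anterior cells. For low TOR, score the pouch, since the pattern is not evident in hinge or body wall.
4. Reject reporters that ignore the RNAi. Of the others, those that fall with the TOR transgene point to reduced output, while those that stay level give no grounds for implicating Yorkie.

Conflicting readouts can be supplemented by chromatin immunoprecipitation, which measures binding only. Use 150–200 discs per genotype with IgG, unrelated-locus and Yorkie-knockdown controls, expecting two- to threefold enrichment at diap1 normally. For low TOR, induce disc-wide inhibition 8–10 hours before dissection.

In both arms of the experiment, the verdict on Yorkie should be taken from the validated reporters.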